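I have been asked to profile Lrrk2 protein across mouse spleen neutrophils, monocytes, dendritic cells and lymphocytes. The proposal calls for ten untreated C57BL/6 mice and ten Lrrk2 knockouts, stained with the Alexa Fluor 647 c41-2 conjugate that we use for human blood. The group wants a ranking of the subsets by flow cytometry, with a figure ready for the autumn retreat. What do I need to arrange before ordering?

The mice need rethinking first. Wild-type spleen gives no specific signal with this conjugate, so I could use all twenty animals and have nothing to rank. The antibody detects mouse Lrrk2, but the cells hold too little for the stain. Our success with human blood is no reassurance, given that cultured mouse macrophages have only around a fifth as much as human ones.

WT-Lrrk2 BAC mice, JAX 012466, offer a way through. They overexpress unmutated mouse Lrrk2 from its own promoter, and their splenic myeloid cells stain above knockout background.

I will begin with one small run containing two or three wild types, as many knockouts, and BAC spleen cells. I will titrate the antibody on live CD45-positive, CD11b-positive cells. If even the BAC cells match the knockouts, I need to fix the staining. If only the BAC cells separate, the stain works and wild types are out of the flow experiment. Perhaps an amplified stain would reveal native protein, but I would want to see that separation before ordering for it.

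For the main experiment, I will process BAC mice and knockouts together in every run. Each subset gets its own correction: BAC median fluorescence minus the median of that same subset in knockouts. Background varies among cell types, so one value for the whole spleen will not do. Any subset that stays at background will be recorded as undetected.

The figure legend will say overexpressed Lrrk2, since normal mice could rank differently. If the group wants native amounts, I will try immunoblotting sorted wild-type cells with N241/34, which detects the protein in cultured wild-type macrophages.

Today I will request the pilot animals and rewrite the proposal with BAC mice in place of the ten wild types.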